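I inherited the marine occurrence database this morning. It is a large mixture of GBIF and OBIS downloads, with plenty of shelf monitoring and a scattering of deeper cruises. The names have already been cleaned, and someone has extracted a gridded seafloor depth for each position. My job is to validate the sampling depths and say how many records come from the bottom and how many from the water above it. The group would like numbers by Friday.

Bottom samples lie at the seafloor, so tiny errors can put them underneath it. Deleting those could cost me half my records with depths, chiefly on the shelf, with only a few percent of the remainder benthic.

I'll therefore report two counts. First I'll exclude records claiming over 500 m from the shallow side of that contour, probably under 1%. Then I'll flag, without deleting, those exceeding their pixel's depth by more than the reported accuracy. Those within that margin are benthic, and shallower ones planktonic. Findings differ between labs, so I'll try a random sample today.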